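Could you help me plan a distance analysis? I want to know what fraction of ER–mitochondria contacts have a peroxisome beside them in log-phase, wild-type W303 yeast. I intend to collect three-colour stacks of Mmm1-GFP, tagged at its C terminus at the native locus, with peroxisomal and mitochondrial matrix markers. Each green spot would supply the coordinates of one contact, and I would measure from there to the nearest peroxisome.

Get the contact coordinates right first. In W303, about a quarter of cells with C-terminally tagged Mmm1 have spots away from mitochondria, without detectable partners from its tethering complex, ERMES. Those spots would enter your denominator, and any beside a peroxisome would become false three-way junctions.

Tag the ERMES subunit Mdm34 or Mdm12 instead, C-terminally at its native locus, and keep both organelle markers. Should you need Mmm1, check each spot against mitochondria in individual slices before calling it a contact. For this new experiment, build Mdm34-GFP and measure from its spots.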